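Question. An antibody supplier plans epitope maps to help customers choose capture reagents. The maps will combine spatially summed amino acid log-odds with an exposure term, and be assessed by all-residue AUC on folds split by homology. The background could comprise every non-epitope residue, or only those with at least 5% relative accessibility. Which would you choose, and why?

Model answer. The options differ in whether a broad distinction is stripped from one score and entrusted to another. Such a division of labour is harmless only if the second score carries everything useful that the first gives up.

The distinction here is surface versus core, which accounts for much of the power of the log-odds and earns credit whenever all residues are ranked. A surface-only table keeps just the faint contrast between epitopes and other surface. Exposure does not wholly fill the gap, probably because summed composition describes a region differently from geometry. The tidier design would therefore give lower-scoring maps.

I would keep every non-epitope residue, buried or not, in the background. Within each training fold, I would down-weight redundant sequences, add pseudocounts and compute the table. I would then sum it with distance weights, searching radii of 4 to 28 Å, and tune α in (1 − α) × sum + α × exposure.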